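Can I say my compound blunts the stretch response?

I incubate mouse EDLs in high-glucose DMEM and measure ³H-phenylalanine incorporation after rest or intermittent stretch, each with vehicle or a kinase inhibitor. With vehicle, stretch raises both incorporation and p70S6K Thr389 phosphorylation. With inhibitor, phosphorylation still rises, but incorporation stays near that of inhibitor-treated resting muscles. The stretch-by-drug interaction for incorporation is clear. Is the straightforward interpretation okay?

Yes. Rising phosphorylation with flat synthesis casts doubt on the bath when muscles sit in Krebs-Henseleit buffer, which can obscure the synthesis response despite added glucose and amino acids. Yours are in high-glucose DMEM, and your vehicle group shows directly that it supports increased incorporation.

Go ahead and report that the compound blunts stretch-induced synthesis while the Thr389 response persists. Your drug-treated resting muscles are the right baseline. Plot all four groups so that readers can see any basal shift, and give the interaction estimate with its confidence interval.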